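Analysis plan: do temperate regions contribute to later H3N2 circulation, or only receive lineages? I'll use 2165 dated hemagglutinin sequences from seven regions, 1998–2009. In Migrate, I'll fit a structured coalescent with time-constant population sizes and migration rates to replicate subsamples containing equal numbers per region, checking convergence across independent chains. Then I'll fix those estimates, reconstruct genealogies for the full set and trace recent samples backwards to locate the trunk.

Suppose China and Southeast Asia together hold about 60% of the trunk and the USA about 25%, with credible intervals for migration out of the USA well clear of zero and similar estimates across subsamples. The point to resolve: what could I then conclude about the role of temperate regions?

A lineage entering the USA can die out with the winter epidemic or leave descendants elsewhere. If temperate regions only receive, their sequences should form side branches that end each season. Occupying the trunk requires ancestry of later circulation.

The first loss comes between infection and sequence, because most lineages are never sampled. An ancestor in a poorly covered part of Asia could be assigned to its well-sampled American relatives. However, the migration rates come from balanced subsamples, and the structured coalescent conditions on sampling locations instead of treating sample counts as population sizes. The full-set reconstruction can still be tilted, and time spent in omitted regions must be assigned among the seven. This makes the exact share uncertain, but restoring a pure sink would require nearly all of roughly two to three years of American trunk to be misassigned.

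Next, sequences become rates, and seasonality is left behind. Winter expansions and summer crashes are compressed into one effective size, and bursts of migration into an average. Could this invent exports? Bottlenecks mainly make a season's local samples coalesce quickly, lowering the fitted size. They do not themselves place later foreign viruses within earlier American diversity. The model may let lineages linger through an American summer, stretching some trunk intervals, but that is more likely to distort their length than to create them all. Agreement across subsamples cannot exclude this shared bias, although simulating a seasonal pure sink could quantify it.

Finally, tracing backwards discards every lineage without recent descendants, including exports that circulated for a season or two. The trunk is therefore a demanding measure of contribution.

The supported conclusion is that China and Southeast Asia are the main source, while temperate regions, at least the USA, also export lineages that seed later circulation. The 25% is an approximate, model-dependent share for these regions and years. It does not imply local persistence through summer, since export before an epidemic ends is sufficient.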